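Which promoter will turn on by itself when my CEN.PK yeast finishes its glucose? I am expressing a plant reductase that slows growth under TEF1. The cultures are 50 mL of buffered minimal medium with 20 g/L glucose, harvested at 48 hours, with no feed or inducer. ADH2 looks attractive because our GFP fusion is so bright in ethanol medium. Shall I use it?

Make SSA1 your first choice. Brightness on ethanol alone is a poor guide to cells that have used up glucose, and in minimal batches ADH2 can fall short by around thirtyfold. SSA1 and HXT7 both climb through that shift, with SSA1 peaking near your harvest and HXT7 about a day earlier.

Only sparse fluorescence data back SSA1, so run GFP time courses in your own flasks, keeping ADH2 as a comparator. Look for little early signal and high absolute signal during production, then test the best two with your reductase, measuring titre as well as growth.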